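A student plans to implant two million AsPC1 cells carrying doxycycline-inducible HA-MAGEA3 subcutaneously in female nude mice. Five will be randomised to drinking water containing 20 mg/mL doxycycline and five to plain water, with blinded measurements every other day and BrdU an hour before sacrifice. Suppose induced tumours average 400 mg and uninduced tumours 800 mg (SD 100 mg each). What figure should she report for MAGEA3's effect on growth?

She cannot report a figure for MAGEA3's effect from this design. She can report that tumours in doxycycline-treated mice were 50% lighter, a difference of 400 mg (95% confidence interval roughly 250 to 550 mg), but that combines the effects of the gene and the drug.

Only the induced mice receive doxycycline, so attributing the difference to MAGEA3 requires the drug's own effect to be small. At 20 mg/mL, that is not credible. Induction usually uses about 0.2 to 2 mg/mL, making this ten times the upper end. A 20 to 25 g mouse drinking a normal 4 mL daily would take in roughly 3 to 4 g/kg. In practice, mice would probably drink much less of such bitter water, become dehydrated, eat less and lose weight, which can itself slow tumour growth and is a serious welfare concern. Doxycycline also inhibits mitochondrial protein synthesis and matrix metalloproteinases, and can slow cancer cell proliferation directly.

These effects push towards smaller tumours and could plausibly account for the entire halving. MAGEA3 might thus inhibit growth, do nothing, or have a growth-promoting effect that is masked. Randomisation and blinding cannot separate two things that always occur together. Nor can BrdU, since either cause could reduce labelling.

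She should lower the dose to the least that gives good induction, probably 2 mg/mL or below, match any sweetener between groups, and monitor water intake and body weight. She should also add mice bearing matched empty-vector AsPC1 cells, with and without doxycycline, and confirm HA-MAGEA3 induction in the tumours. The figure to report is then the treated-to-untreated weight ratio for MAGEA3 tumours divided by the same ratio for control tumours. If doxycycline halves both, there is no evidence that MAGEA3 affects growth.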